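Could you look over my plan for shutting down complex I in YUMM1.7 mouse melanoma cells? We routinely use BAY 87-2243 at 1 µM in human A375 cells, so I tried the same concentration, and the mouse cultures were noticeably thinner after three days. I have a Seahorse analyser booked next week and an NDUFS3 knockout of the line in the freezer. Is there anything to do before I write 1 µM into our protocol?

Titrate in YUMM1.7 first. A mouse line can need roughly twenty times more BAY 87-2243 than a human line, and growth can slow well before blockade is complete. Run doses up to at least 20 µM, measuring maximal respiration with separately optimized FCCP. Subtract the rotenone/antimycin rate from each FCCP rate, divide treated by vehicle, and take the lowest dose giving nearly zero. Then grow parental and knockout cells with that dose or vehicle for 72 hours, supplying pyruvate and uridine. Unaffected knockout growth supports specificity, however high the concentration looks.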